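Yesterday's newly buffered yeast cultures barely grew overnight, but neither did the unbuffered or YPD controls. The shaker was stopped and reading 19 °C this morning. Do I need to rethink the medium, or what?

No, leave the medium alone for now. Even the YPD control stalled, so the stopped, cold shaker is almost certainly responsible. Yeast grow much more slowly at 19 °C, and settled cells get little oxygen.

Check for a power interruption, an expired timer or an unlatched lid, then confirm that it shakes and holds 30 °C for an hour, using a separate thermometer. Otherwise, borrow another shaker.

The cells should be fine and pick up within a few hours of warming. Use them as starters, but repeat any growth comparison from fresh dilutions with the same controls. Only revisit the buffer if those cultures alone lag. If everything stalls again, start from a fresh plate.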